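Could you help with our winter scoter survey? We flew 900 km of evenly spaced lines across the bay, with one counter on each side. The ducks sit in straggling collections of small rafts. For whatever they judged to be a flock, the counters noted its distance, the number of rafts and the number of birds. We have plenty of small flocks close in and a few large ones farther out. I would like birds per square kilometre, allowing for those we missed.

Start by checking whether distance cost you any ducks. Counters may call nearby rafts separate flocks while combining distant ones. A detection curve would mistake this for missed birds and inflate density, even with flock size included.

Sum rafts and birds within equal-width distance bands, plot both, and resample transects for error bars. If both hold level out to w, treat that range as a strip: divide the birds inside by 2 × w × 900, with w in kilometres. If they decline, reduce w or model detection of individual rafts. Call the result an index, since diving birds go unseen.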